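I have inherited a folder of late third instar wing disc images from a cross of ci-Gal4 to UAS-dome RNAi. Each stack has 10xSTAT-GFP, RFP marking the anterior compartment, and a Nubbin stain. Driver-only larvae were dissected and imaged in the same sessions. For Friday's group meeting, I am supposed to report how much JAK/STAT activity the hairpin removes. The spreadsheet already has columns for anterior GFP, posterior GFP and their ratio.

That ratio assumes a normal posterior, and I doubt I have one. JAK/STAT restricts expression of its own ligand, Unpaired (Upd). Anterior cells short of Dome should make extra Upd, which they cannot respond to but their posterior neighbours can. Dividing by a raised posterior value would flatter the hairpin and hide the second effect.

So the driver-only discs must be my baseline. After subtracting background, I will divide each anterior value by the mean control anterior, and each posterior value by the mean control posterior, using matching regions. I expect the first to fall below one and the second to exceed one. There is no established fold increase, so I will have to measure it.

The rise can be enough to change fate, which means I should search the posterior notum for ectopic Nubbin. I will also request an upd in situ to look for strong, unresolved anterior expression.

For strictly local inhibition, I will propose dominant-negative Dome. Its block may be milder, but it traps the ligand that RNAi lets escape.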